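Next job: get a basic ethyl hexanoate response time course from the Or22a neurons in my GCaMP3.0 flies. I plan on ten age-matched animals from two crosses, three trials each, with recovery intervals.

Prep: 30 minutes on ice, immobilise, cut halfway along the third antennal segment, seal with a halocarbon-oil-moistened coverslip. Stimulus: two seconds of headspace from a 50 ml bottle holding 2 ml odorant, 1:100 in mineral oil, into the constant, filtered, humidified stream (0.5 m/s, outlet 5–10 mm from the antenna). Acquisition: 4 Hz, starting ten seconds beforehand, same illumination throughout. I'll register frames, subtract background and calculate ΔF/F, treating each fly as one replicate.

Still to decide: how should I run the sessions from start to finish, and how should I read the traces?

If I follow an Or22a neuron through this, it first spends half an hour chilled, then warms within minutes and restores its ion gradients. Next the antenna is cut. Could that leave it unresponsive? Or22a neurons lie mainly in the proximal region, so many should retain their sensilla and axons. The oil film limits drying at the wound, and would block odour access only if it flooded the remaining surface. I expect responsive cells.

Then comes the puff. Mineral oil is barely volatile, and the constant humidified stream cushions mechanical and humidity changes. Any artefact would have to rival the response to one of this receptor's strongest ligands, which is unlikely. An oil-only puff will show its size.

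At 1:100, the neuron is driven hard and may adapt, but a few minutes of clean air should largely restore it.

I would therefore stagger the flies so that each gets the same chilling, allow about ten minutes in the airstream after mounting, and equilibrate the bottle headspace. I'd record an oil blank, then three odour trials roughly three minutes apart, each continuing 30 to 60 seconds after the puff. I'd exclude persistently bright, damaged cells at the cut, take F0 from the prestimulus frames, and average within flies before averaging across them.

I expect a clear rise within about a second of odour arrival, a peak near or shortly after the pulse ends, and a decay over seconds to tens of seconds, with little blank response. I'd read that as the Or22a calcium response, smoothed by GCaMP3 and slower than the underlying spiking.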